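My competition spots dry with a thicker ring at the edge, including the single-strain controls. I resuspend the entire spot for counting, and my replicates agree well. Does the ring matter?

No, the ring does not matter for your assay. It is the ordinary coffee-ring effect, in which liquid flowing towards the edge of a drying drop carries cells with it, and better access to nutrients then thickens the rim. Its presence in the single-strain controls shows that it is not caused by competition. Because you harvest the whole spot, your counts include both rim and centre, and your replicates show that the result is reproducible.

Carry on as you are, keeping the spot volume, starting density and plate dryness consistent. The ring would only need attention if you later image the spots or sample part of one. In that case, compare the same region each time, since contact-dependent killing can start earlier in the crowded rim.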